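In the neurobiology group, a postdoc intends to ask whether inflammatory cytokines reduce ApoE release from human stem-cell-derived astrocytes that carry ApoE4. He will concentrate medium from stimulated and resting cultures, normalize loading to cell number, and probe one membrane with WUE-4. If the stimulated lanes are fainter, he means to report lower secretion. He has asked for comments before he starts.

Running resting controls on the same membrane is standard, but it cancels only those detection biases that both samples share equally. Sialic acid lowers the WUE-4 blot signal of ApoE3 from Huh-7.5 hepatoma cells, even after denaturing electrophoresis, and ApoE sialylation varies with cell type and treatment. Should the cytokines increase it, fainter lanes could imitate a drop in release.

That evidence comes from another cell type and isoform, so he needs to test whether it applies to astrocyte ApoE4. He should divide both harvested, concentrated media into replicate tubes and give them either neuraminidase or buffer only for an hour at 37°C. All tubes then go on one blot, where any slow bands should collapse into a faster one with the enzyme. After totalling the ApoE bands in each lane, he should work out stimulated divided by resting for digests and mocks separately.

If digestion moves that ratio further than the replicates scatter, his comparison is affected. He should include the digests from the outset and draw his conclusion from those lanes.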